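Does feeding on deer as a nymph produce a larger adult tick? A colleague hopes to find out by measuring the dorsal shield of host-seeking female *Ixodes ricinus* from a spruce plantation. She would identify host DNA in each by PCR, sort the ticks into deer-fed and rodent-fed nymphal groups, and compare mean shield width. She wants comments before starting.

Her groups could be wrong. Some laboratory-reared, membrane-fed *I. ricinus* adults test positive for their larval host, so a rodent-positive female might have fed on deer as a nymph, distorting the size comparison.

Not all labs obtain the same result. She should test adults fed different known blood at each stage, plus controls never given the larval blood. Unless many reveal the nymphal host and none the larval host, she should report "larval or nymphal meal, stage unresolved" and make no claim about nymphal diet and size.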